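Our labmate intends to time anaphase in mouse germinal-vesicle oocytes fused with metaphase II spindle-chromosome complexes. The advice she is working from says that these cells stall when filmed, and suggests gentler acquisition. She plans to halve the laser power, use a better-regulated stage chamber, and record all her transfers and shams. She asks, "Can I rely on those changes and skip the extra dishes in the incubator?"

No, she needs those dishes. The warning is reliable: during confocal time-lapse imaging, most of these oocytes align their chromosomes on a single spindle and fail to enter anaphase. Shams fused with cytoplasm often fail too. It is also established that leaving out imaging removes the block.

Her remedy is less certain. Lower light and a better chamber are the right things to try first, but neither is proven to restore division, and the responsible part of the imaging procedure has not been pinned down. If she films everything and division is poor, she cannot tell a remaining imaging effect from an effect of the transfer. Even agreement between filmed transfers and shams would not settle it, since both could be impaired.

The revised plan should run as follows.

First, inject all the oocytes with the same reporters, and prepare transfers and shams from the same collection.

Second, split each group. Film one portion with the gentler settings, and keep the other in the incubator throughout.

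Third, score polar body extrusion in all four portions at the same time, and confirm segregation with chromosome spreads.

Fourth, compare each filmed portion with its own unfilmed siblings across several batches. Division has recovered when the filmed cells divide about as often as those siblings. If a clear gap remains, she should adjust the light or the chamber again and repeat the comparison before collecting timing data.

Fifth, judge the transfer's effect on division from unfilmed transfers against unfilmed shams. Any arrest seen only on the microscope goes into her report as a failure under live imaging. Movies of arrested cells are still worth keeping, because they show how the transferred chromosomes orient.

She should go ahead with the gentler setup, keep both incubator groups, and begin timing anaphase once they show that division has recovered.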